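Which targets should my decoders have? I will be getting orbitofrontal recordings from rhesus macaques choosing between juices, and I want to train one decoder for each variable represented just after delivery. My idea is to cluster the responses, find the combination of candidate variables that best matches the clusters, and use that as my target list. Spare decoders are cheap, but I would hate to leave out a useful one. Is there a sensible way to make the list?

The usual move is to take the subset with the highest adjusted mutual information (AMI), but that lets the score set the length of your list. In these recordings, once two-cluster solutions are excluded, the peak contains about half as many variables as regression selects, and it names different ones. You could miss targets you want. The true number is unknown, and the methods differ in pooling and stopping rules, so this doesn't prove regression right.

Get a working count by running regression on the same responses, adding variables while each explains at least another 5% of them. Then, for every candidate subset, assign responses to their nearest variable by cosine similarity and compute AMI against your clusters. AMI remains useful among subsets of equal size, and at regression's count the methods agree.

Claiming that the area encodes exactly that many variables would first require testing both methods on simulations with known variables. You only need targets, so train on AMI's winner at regression's count, and report the winners at all other sizes too.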